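Take spleen cells from a normal mouse and from one lacking the gene for LRRK2, stain for that protein, and you may be unable to tell them apart. The stain works on human cells. Mice probably just have less of the protein, so changing antibodies may get you nowhere. A real but modest signal can vanish under a test that suits a large one.

Now carry that thought to the biochemistry bench.

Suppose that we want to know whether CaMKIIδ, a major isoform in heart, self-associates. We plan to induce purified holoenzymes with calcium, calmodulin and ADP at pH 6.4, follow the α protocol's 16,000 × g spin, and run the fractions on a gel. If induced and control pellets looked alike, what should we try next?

You might order fresh calmodulin, much as the immunologist orders another antibody. But α is our human cell, the target on which the method succeeded, and δ could be our mouse. If its clusters sediment slowly, we would discard them and declare it incapable.

For δ, that is only a suspicion. For the β isoform we know it happens: its clusters, probably smaller or looser, largely escape 16,000 × g, yet show above background at 100,000 × g.

So try what works for β. Pre-clear the stock at 100,000 × g for 45 minutes at 4 °C. Split induced and non-induced reactions between the two forces, giving the harder spin 30 minutes at 4 °C, and include β as a control. Measure the fraction pelleted. If the gentle spin was hiding δ clusters, an induced increase should emerge at the higher force.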